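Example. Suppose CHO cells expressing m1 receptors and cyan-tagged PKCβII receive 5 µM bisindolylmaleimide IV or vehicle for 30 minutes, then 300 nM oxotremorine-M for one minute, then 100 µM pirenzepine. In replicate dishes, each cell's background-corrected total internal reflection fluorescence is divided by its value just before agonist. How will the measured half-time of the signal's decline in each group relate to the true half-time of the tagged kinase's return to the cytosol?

The obvious reading is that the two half-times match. The evanescent field excites only the first hundred nanometres or so above the coverslip, so the signal falls as tagged kinase leaves the membrane for the cytosol.

Nearby cytosolic kinase also contributes light, but cytosolic diffusion is fast and the total amount of kinase is constant over these minutes. Fluorescence is therefore approximately a constant plus a term proportional to the membrane-bound amount. Dividing by the pre-agonist value rescales that curve without changing its timing. Even if bisindolylmaleimide IV alters resting membrane association, and hence the denominator, it changes the apparent size of the response while leaving the time to fall halfway intact.

Photobleaching could distort the decline if a substantial fraction of the fluorophore were lost during it. With ordinary intermittent imaging, that loss should be small, because only a thin layer is illuminated and it exchanges with a much larger cytosolic pool. Receptor blockade and diacylglycerol clearance also take time, but they govern the kinase's actual return and so belong in the true half-time.

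The measured half-time should thus closely match the true half-time in both groups, taking halfway as the midpoint between the signal at pirenzepine addition and its final plateau. A slower or faster decline with the inhibitor would reflect a correspondingly slower or faster return to the cytosol.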